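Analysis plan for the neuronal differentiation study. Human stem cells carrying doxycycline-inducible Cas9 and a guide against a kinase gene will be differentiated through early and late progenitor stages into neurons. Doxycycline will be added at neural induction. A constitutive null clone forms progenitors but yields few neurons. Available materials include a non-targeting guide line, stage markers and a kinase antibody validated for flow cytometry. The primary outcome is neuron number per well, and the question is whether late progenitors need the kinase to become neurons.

Predictions will rest on the stage at which the kinase protein disappears. The day of doxycycline addition cannot stand in for this, because editing takes time, some cells keep a working allele, and existing kinase must decay or be diluted. Induced cultures could therefore yield normal neuron numbers despite a real requirement.

1. In a pilot, we will sort cells at every stage and sequence the target site to estimate the fraction of disrupted alleles.

2. We will measure residual kinase at every stage from fluorescence intensities, as (edited − background) / (stage-matched control − background). The null clone will supply background, and doxycycline-treated non-targeting cells will be the control. We will inspect whole distributions and genotype bright and dim fractions to separate escapees from edited cells that retain protein. This is the deciding measurement. We will predict a null-like defect only if most cells lose the kinase before the transition to neurons. Otherwise, we will induce earlier and repeat the pilot.

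3. Within each culture, we will follow the disrupted fraction across stages. A decline will suggest selection for escapees, whereas an increase will suggest continuing editing that the cells tolerate.

4. We will assay phosphorylation of a kinase substrate to assess remaining activity. Neurons will be counted separately, since a downstream signal can drop without any loss of cells.

5. The null clone will run alongside every batch, with checks that its growth and neural induction are intact. Its defect alone will not establish a requirement within late progenitors, because it could reflect earlier changes or effects on neighbouring cells. Any rescue construct will also have its timing checked, as premature expression may itself disturb development.

A normal yield will be reported as tolerance of the depletion measured. If kinase persists, we will state that residual activity cannot be distinguished from a requirement that has already passed.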